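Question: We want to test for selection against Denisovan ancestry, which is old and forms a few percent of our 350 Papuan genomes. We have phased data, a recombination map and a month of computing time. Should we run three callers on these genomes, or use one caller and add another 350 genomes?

Best answer: Your predictor, recombination, also affects how visible your outcome is. An incidental influence like that biases every replicate alike. Similarly, gene-silencing hairpins can score poorly just because their targets lie far along a reporter, possibly because translation continues after cutting.

Here, short tracts in high-recombination regions may be missed in every carrier. I suspect that more genomes would only give you a more confident underestimate of the positive correlation that you're seeking.

Run the three callers. Neanderthal maps agree weakly at tens to hundreds of kilobases, and well only above several megabases. Their fine-scale correlation with recombination can turn negative with caller and threshold, probably through unequal detection. Find your own limit by correlating the maps at each wavelet scale, then accept only selection signals that hold there across callers, thresholds and mean posteriors.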